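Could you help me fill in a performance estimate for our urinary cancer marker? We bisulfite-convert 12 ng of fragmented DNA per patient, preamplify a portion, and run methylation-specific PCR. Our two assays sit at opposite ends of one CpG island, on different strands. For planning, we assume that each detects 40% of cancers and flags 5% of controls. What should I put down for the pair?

The usual answer is 40%, treating one island as one measurement, but that overlooks how often scarce tumor fragments reach only one assay. Begin with independence: 0.40 + 0.40 − 0.16 = 64%. Keep about 70% of that gain to allow for shared shedding, giving roughly 57% sensitivity. The same calculation raises false positives to about 8%. Run both assays and accept either as positive. The discount is only loosely established and varies between pairs, so measure the overlap in patient and control urine before committing.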